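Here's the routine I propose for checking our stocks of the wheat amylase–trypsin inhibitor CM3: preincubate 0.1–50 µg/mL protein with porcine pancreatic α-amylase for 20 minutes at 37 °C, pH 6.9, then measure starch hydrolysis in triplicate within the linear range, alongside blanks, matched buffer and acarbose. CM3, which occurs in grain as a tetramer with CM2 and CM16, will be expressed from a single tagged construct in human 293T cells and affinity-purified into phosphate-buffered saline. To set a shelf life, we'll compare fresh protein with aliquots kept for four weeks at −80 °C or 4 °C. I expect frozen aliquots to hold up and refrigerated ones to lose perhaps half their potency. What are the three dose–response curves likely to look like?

I need a fresh curve with a clear fall in amylase activity before I can read any loss of potency from it. CM3 is about 16 kDa, so 0.1–50 µg/mL spans roughly 6 nM to 3 µM. That should cover a good inhibitor, and twenty minutes of preincubation is reasonable. The pH and temperature suit the enzyme, while blanks, matched buffer and linear rates cover the usual assay artefacts.

Could the expression host be a problem? CM3 needs its disulfides, which 293T cells can form if it enters the secretory pathway. The tag might interfere. I can't settle either point from the description, but even granting perfect folding, I have to ask whether this is the species that inhibits amylase.

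The familiar assay works with inhibitor extracted from grain, where CM3 comes assembled with CM2 and CM16. Strong inhibition is a property of that assembly, and the separate subunits are much less effective. Here there is one construct in a human cell, with no source of either partner, and affinity purification won't supply them. I have no reason to expect CM3 to replace them with more copies of itself. The tetramer is also better suited to insect amylases than to mammalian ones, so the porcine enzyme is unlikely to rescue a weak subunit. Any trypsin inhibition or immune activity of CM3 alone would be a separate property.

What would I see, then? Fresh protein would probably leave activity near the buffer control, perhaps with a slight dip at the highest doses. Frozen and refrigerated protein would look much the same, even if the refrigerated stock had deteriorated. Acarbose would work normally, because it only shows that the enzyme can be inhibited. The danger is that I would read three matching curves as evidence of stability.

I therefore expect three nearly flat, overlapping curves with no measurable IC50, rather than a twofold shift at 4 °C, although residual activity remains possible. I would hold the four-week comparison and first run fresh CM3 beside grain-derived tetramer in this assay. Unless CM3 alone gives a reproducible dose response, I would not use amylase inhibition to set its shelf life.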